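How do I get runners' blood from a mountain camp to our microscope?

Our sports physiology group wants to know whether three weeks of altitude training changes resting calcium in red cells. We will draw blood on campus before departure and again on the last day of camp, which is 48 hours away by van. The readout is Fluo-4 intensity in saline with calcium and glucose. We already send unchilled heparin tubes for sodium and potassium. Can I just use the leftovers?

Draw a separate, fully filled tube of citrate-phosphate-dextrose-adenine (CPDA), chill it immediately and keep it near 4°C without letting it freeze. Plain citrate lacks the nutrients you need.

Room temperature suits sodium and potassium gradients, but your leftover cells would be short of ATP and leaky to calcium. Their extra brightness would look like an altitude effect. Cold slows that deterioration, CPDA feeds the cells, and its calcium binding hardly changes the eventual baseline.

Give the campus samples the same tube and cold delay, and send identically handled blood from a healthy nonparticipant with each batch. Wash and load in your glucose and calcium buffer, then read at a fixed time after a time course shows that any overshoot has settled. Check hemolysis too, because fragile cells may disappear.

The evidence is slim and not every lab agrees, so rehearse with runners and controls. Measure fresh and after 24, 48 and 72 chilled hours with some shaking, and divide by each person's fresh reading. If drift rivals the expected training effect, take the microscope to camp.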